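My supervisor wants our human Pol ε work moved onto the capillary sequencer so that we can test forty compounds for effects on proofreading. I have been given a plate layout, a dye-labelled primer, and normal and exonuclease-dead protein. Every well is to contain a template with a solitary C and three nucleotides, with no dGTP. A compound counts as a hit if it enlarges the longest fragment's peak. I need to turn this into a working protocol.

A perfect proofreading inhibitor should make normal enzyme behave like the dead control. On C, at 200 µM dNTPs, I expect it to behave that way already, because it readily reads through by incorporating mostly A. The screen would have almost no window, however good the detector. Replacing that base matters most.

First, I will obtain substrates with a solitary A, G or T and withhold the partner nucleotide from each. I will try both proteins on these and on C, in compound solvent. Experience elsewhere is inconsistent and few contexts are characterised, so this pilot decides which substrate goes into the plate.

Second, I will equalise polymerase activity with a full nucleotide mix, and use that mix to flag compounds that simply block synthesis.

Third, I will set the three supplied dNTPs to 200 µM apiece. Economising down to cellular levels could close the window again. DNA must outnumber enzyme by several hundred to one, which keeps stalled fragments from being picked up repeatedly.

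Fourth, I will incubate at 37 °C and quench at 60, 120, 180 and 240 seconds. From unsaturated peak areas, bypass equals 100 × full-length / (full-length + stalled). The primer peak stays out of that sum.

Fifth, I will average the four values only where product peaks grow, the primer peak stays large and bypass is steady. A climbing value means repeating with less enzyme or time. Candidate hits shift bypass toward the dead control.

If untreated enzyme gives unexpectedly high values, I will look for excision of a mismatched primer in nucleotide-free buffer and swap both DNA and dNTP batches. After that comes sequencing against a four-nucleotide control, using biotinylated product that has been captured on streptavidin, cleaned with exonuclease VII and heated to release the template. Opposite C, finding G implicates dGTP or residual template, while A supports a real error without excluding deamination.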